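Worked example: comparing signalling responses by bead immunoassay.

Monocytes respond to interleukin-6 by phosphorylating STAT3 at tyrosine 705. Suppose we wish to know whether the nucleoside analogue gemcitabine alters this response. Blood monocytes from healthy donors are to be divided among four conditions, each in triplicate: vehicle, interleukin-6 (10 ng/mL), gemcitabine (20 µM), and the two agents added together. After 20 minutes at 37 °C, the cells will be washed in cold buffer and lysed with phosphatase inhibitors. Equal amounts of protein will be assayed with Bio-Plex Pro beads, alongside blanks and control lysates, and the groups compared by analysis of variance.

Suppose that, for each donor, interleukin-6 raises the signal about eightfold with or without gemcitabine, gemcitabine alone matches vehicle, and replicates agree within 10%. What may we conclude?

Let's start with what the four groups tell us. Interleukin-6 gives an eightfold rise, so the cells respond and the beads detect it. Gemcitabine alone leaves the baseline unchanged, and adding it to interleukin-6 leaves the rise unchanged. With that pattern in every donor and replicates within 10%, a large effect would be hard to miss.

Now we might ask whether 20 minutes gives the drug a fair chance. Gemcitabine must enter through nucleoside transporters and be phosphorylated, and its active metabolites build up over hours, whereas STAT3 phosphorylation begins within minutes. So we would miss anything that depends on metabolite accumulation or altered gene expression. But are we likely to be hiding much? Its main actions are on ribonucleotide reductase and DNA synthesis, and blood monocytes are essentially nondividing. Meanwhile, 20 µM drug is present throughout, so direct interference with the receptor or its kinases has the opportunity to show itself. The timing limits our conclusion to acute effects, which are what simultaneous addition tests.

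We might also wonder whether a strong stimulus masks an effect. Interleukin-6 at 10 ng/mL probably sits toward the top of its dose-response curve, so a small shift in sensitivity could pass unseen. Substantial inhibition of the pathway should still lower the signal, though, and the unchanged baseline gives us no hint of activation.

We may therefore conclude that 20 µM gemcitabine, added together with 10 ng/mL interleukin-6, does not detectably alter STAT3 tyrosine 705 phosphorylation in healthy monocytes at 20 minutes, and does not induce it on its own. The analysis of variance should show a strong interleukin-6 effect, with no appreciable gemcitabine effect or interaction. Whether hours of pretreatment would change the response is a separate question.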